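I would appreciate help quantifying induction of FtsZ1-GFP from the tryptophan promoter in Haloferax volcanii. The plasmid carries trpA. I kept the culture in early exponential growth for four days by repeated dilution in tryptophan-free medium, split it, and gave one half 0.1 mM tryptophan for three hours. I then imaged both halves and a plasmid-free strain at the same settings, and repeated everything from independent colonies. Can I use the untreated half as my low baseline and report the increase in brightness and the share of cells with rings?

Yes, that comparison suits your cultures. An untreated sample becomes a misleading baseline when it has sat in stationary phase, where leaky expression lets a stable, polymerizing fusion build up into dim spots. Those can be as common as the much brighter, probably aggregated foci produced by days of induction. Your cells were dividing without tryptophan for four days before the split, so any stationary-phase material has long since been diluted. You can analyse the images you have.

1. Confirm that the cells are in focus and that the fluorescence images contain no saturated pixels.
2. Outline cells in the transmitted-light channel, so that brightness does not decide which ones are included. Apply the same rules for overlapping cells and image edges throughout.
3. Measure background in cell-free parts of each field. Subtract it from the mean pixel value of each cell.
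4. Plot the resulting distributions for treated, untreated and plasmid-free cells, and take the mean of each within every replicate.
5. Calculate fold induction as (treated mean minus plasmid-free mean) divided by (untreated mean minus plasmid-free mean). If the untreated signal is barely above that of plasmid-free cells, report the difference between treated and untreated instead, because the ratio will be unstable.
6. Score midcell rings by one fixed definition, with the sample names hidden. Divide the number of cells with a ring by the number examined. Call this the share with detectable rings, since extra label can make an existing ring easier to see.
7. Show each independent culture's result, keeping its two halves paired, and summarize the variation across cultures.

Present representative fields on a shared display scale, and state the growth history, dose and induction time in the legend. The increase over the untreated half can be read directly as the response to three hours of tryptophan.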